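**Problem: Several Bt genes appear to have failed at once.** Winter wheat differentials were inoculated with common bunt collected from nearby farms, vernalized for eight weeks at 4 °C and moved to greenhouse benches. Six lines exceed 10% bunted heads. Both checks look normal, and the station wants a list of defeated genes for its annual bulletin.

**Action:** Report all six as unconfirmed. Prolonged chilling followed by greenhouse growth can lift field-effective lines past 10% while barely moving the checks. Evidence on which genes respond is sparse, so sow the whole set outdoors in autumn with the same spore batch, using replicated plots in two seasons. Calculate 100 × bunted heads / total heads, and list a gene as defeated only when its field value repeatedly exceeds 10%. Provided the susceptible check reaches about 50%, retain genes that pass outside, flagging indoor failures as possibly environment-sensitive.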